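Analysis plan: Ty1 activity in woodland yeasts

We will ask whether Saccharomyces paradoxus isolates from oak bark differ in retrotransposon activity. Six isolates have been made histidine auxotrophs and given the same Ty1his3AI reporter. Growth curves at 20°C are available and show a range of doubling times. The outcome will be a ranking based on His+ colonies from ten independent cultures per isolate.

A ranking from one shared harvest day could mistake growth differences for mobility differences. Fast isolates would enter stationary phase first, where apparent rates can be around sixfold lower. Letting every isolate saturate would not guarantee an equal bias. Refreshing cultures at 30°C would add another distortion, since the His+ share declines as cells double.

We will therefore seed 20°C cultures at 5,000 cells/mL from 30°C precultures and harvest each at a common, measured, mid-exponential density. Cells will go directly onto selective and rich plates. Isolates yielding few events will be rerun in larger volumes.

For each culture, we will calculate g = log2(final viable density / initial viable density) and the dilution-corrected ratio of His+ to viable counts. Cultures that have slowed or have mismatched doublings will be repeated. Fluctuation estimates will be labeled apparent rates and listed with phase and g.

Evidence for the bias comes from a narrow laboratory setting and may not carry over to these isolates. We will test whether the ranking holds at a second harvest density.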